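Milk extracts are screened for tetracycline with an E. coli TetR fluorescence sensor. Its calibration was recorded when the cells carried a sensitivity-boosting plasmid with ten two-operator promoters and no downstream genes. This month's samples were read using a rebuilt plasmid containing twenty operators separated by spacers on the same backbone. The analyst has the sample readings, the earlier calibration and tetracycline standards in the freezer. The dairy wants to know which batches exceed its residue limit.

The batch decisions require a new calibration, as the response equation shows.

Fluorescence at concentration I follows F = b + kIⁿ/(Kⁿ + Iⁿ), with background b, amplitude k, midpoint K and steepness n. Rearranging gives I = K[(F − b)/(b + k − F)]^(1/n).

Both b and K depend on free TetR. Although each plasmid has twenty operators, bare ones should withdraw more TetR than those within promoters, including promoters lacking genes. The rebuild should therefore raise b, lower K and reduce fold induction. Using the old b counts extra leak as antibiotic, while the old K inflates the estimate proportionally. Acceptable milk could fail.

The size of this shift is not established, so measure it. Run standards in residue-free milk extract with the rebuilt strain, including blanks and concentrations below the previous range, and reread the samples alongside them. Refit all four parameters, calculate I, correct for dilution and compare with the limit. Do not convert readings on either plateau. If the curve is nearly flat, use fewer operators and recalibrate.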